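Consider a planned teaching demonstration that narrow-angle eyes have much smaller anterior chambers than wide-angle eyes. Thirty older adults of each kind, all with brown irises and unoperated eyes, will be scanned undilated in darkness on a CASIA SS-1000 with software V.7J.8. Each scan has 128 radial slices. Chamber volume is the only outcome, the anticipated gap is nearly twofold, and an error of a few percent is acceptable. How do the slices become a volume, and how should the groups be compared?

Begin with the geometry. Each slice crosses the eye's axis, so 128 slices provide 256 half-slices, separated by an angle Δθ = π/128 radians, or about 1.4 degrees.

In half-slice j, let the outlined region have area A(j), with its centroid at distance r(j) from the axis. Sweeping that region through Δθ produces a wedge of volume A(j) × r(j) × Δθ. Adding the wedges gives

V ≈ Δθ × Σ A(j) × r(j).

With lengths in millimetres, V is in microlitres. An outline error thus matters according to the volume it sweeps out, relative to the volume of the whole structure.

For the iris, that fraction is substantial. This software regularly leaves off the root and pupil margin, and its iris volumes average 7-10% beneath expert tracing, with large differences among eyes. Anyone who needs iris volume has to correct every slice and recompute.

This demonstration needs only the chamber, a much larger space whose automatic volume is just about 1% too high. To see the effect on the comparison, write the automatic group means as N(1 + a) and W(1 + b), where N and W are the narrow-angle and wide-angle means that tracing would give, and a and b are fractional errors. The measured ratio is then

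R = (W/N) × (1 + b)/(1 + a).

When a and b are both near 0.01, the last factor is essentially 1. Even supposing errors of 3% in opposite directions, a ratio of 2 would move only to about 1.9 or 2.1. Retracing could not alter the conclusion about a gap that large.

The ordinary procedure is therefore sufficient. Screen the scans for blinks and movement as usual, export one chamber volume per participant, and calculate each group's mean. Report the difference and the ratio with confidence intervals, using the automatic chamber volumes as they stand.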